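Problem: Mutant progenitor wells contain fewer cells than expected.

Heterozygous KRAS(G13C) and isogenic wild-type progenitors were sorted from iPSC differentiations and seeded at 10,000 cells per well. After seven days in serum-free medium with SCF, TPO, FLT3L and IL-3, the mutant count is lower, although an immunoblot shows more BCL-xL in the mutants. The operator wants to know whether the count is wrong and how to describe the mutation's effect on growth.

Likely cause: The count may well be correct. These mutants can survive and cycle better than wild type in SCF plus FLT3L but fall behind when IL-3 is present, so one cocktail cannot define the mutation's effect. The blot describes the cells that remained and does not show that the population survived better.

Remedy:

1. Seed equal numbers of lineage-negative CD34+CD43+ cells in SCF plus FLT3L, that pair plus IL-3, and the full cocktail. Add single cytokines if cells allow.
2. On day seven, calculate cells = viable events × beads added / bead events.
3. Divide mutant by wild-type yield in each medium. A ratio that drops from above one to below one on adding IL-3 identifies the reversal.
4. Measure EdU uptake and Annexin V/7-AAD staining separately in lean and rich media. Keep dying cells in the death analysis, and check that cycling and death explain the counts.

Limits: The evidence comes mainly from one donor, and other laboratories report mixed results. Confirm the direction and size in independent differentiations, and name the medium in your conclusion.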